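How far off is "off"? Neuroscientists map connections with a tracer that should enter only cells where a genetic switch has turned on its receptor. Nearby cells apparently make a trace of receptor anyway, admit the tracer and pass for connected partners. Whenever a little activity is enough to register, an imperfect block can get something else credited with the signal.

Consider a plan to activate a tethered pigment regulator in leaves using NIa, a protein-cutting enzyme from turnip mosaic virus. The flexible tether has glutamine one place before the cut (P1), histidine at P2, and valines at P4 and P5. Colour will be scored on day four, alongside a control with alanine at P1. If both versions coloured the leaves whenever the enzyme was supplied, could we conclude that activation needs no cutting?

That inference treats the altered tether as the neuroscientist treats the silent receptor, as wholly out of action. But a little freed regulator might make plenty of pigment, and we would then invent a second mechanism for something that ordinary cutting explains.

The conclusion would be unsafe, because such a tether can remain cleavable. NIa likes valine four places before its cut and a small residue immediately after. The extra valine and the introduced alanine probably offer that arrangement one step upstream, although this is inferred from just one protein.

Read the mutant sequence with the cut moved a step or two in each direction. Where a match appears, as here, put alanine at both P2 and P1 and read it again. Then tag both ends and check by blotting that fragments are absent before interpreting leaf colour.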